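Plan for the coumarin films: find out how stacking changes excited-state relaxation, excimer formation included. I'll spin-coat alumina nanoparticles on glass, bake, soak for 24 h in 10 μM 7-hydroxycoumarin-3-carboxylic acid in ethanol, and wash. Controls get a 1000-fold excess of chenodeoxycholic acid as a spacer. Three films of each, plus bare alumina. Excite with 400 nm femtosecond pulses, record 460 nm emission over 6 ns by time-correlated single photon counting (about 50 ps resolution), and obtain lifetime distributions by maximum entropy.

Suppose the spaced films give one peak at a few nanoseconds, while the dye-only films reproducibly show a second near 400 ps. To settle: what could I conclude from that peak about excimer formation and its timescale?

The measurement follows the disappearance of whatever emits at 460 nm, probably mostly the deprotonated monomer. If a 3 ns lifetime falls to 400 ps, the added decay rate is roughly 2 × 10⁹ per second. The question is whether that rate belongs to excimer formation.

Molecules already stacked about 0.35 nm apart need only a small displacement to form an excimer, typically taking hundreds of femtoseconds to tens of picoseconds. A 400 ps decay is comfortably resolved by a 50 ps response, but those faster events largely are not, however short the excitation pulse. A population decaying in 2 ps contributes only about 0.5% as many photons as an equal population decaying in 400 ps, given equal radiative rates. Even if most excited molecules formed excimers promptly, maximum entropy could miss them and reproducibly describe only the survivors. This is a serious limitation, because closely stacked pairs are the likeliest to react that quickly.

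The peak's identity is also ambiguous. Excitation hopping between dyes before reaching a trap could take hundreds of picoseconds, whether the trap is an excimer site or a dark aggregate. Alternatively, 400 ps could be the lifetime of an aggregate or an already formed excimer whose emission overlaps 460 nm. Spacing would suppress all of these. The 10 mM acid spacer may also alter dye protonation, so the comparison is not purely one of distance.

The peak therefore supports an additional relaxation pathway associated with dye crowding, but establishes neither excimer formation nor a 400 ps formation time. Any direct formation in stacked pairs is probably faster than this instrument resolves. Wavelength-resolved decays should be used to seek a broad red-shifted band with a matching 400 ps rise or a prompt appearance. Timing a prompt rise requires femtosecond transient absorption or fluorescence upconversion.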